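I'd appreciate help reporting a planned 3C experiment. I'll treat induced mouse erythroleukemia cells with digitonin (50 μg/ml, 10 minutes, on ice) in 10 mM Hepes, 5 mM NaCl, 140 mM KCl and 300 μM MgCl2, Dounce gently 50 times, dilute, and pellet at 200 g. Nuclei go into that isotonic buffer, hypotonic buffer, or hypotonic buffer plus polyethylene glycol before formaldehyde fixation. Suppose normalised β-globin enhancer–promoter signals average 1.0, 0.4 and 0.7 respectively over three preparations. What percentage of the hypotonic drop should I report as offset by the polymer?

My starting arithmetic is a drop of 0.6, of which the polymer offsets 0.3, so I want to see whether anything undermines that comparison.

Protein leakage is the first candidate. Small soluble proteins can cross nuclear pores in seconds to minutes, so ten minutes in digitonin followed by dilution will remove some, while histones and large bound complexes mostly stay. The isotonic nuclei are probably less crowded than nuclei in cells. But all three arms come from the same isolation, and the drop is defined against those isolated nuclei. Even substantial shared leakage leaves the percentage intact and only limits extrapolation to living cells.

Could the digitonin run short? At 50 μg/ml it is about 40 nmol per ml, while ten million cells contain very roughly tens of nanomoles of cholesterol. A dense suspension could therefore be incompletely permeabilised by detergent alone. However, fifty Dounce strokes provide further disruption, and any surviving cells are divided equally among the arms. They would have to be a sizeable fraction to matter, which seems unlikely and would be obvious with trypan blue.

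I also wonder whether the polymer could use up fixative. Assuming typical concentrations, 1–2% formaldehyde is roughly 330–670 mM, whereas 10% PEG 8000 supplies only about 25 mM of hydroxyl ends, which bind it reversibly. That is too little to matter, and weaker fixation would be an unlikely source of a higher signal.

I would report that polyethylene glycol offset about 50% of the hypotonic drop in normalised enhancer–promoter 3C signal in isolated nuclei, calculated as (0.7 − 0.4)/(1.0 − 0.4). I would give the three means alongside it, making clear that the signal with polymer reached 70% of the isotonic value.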